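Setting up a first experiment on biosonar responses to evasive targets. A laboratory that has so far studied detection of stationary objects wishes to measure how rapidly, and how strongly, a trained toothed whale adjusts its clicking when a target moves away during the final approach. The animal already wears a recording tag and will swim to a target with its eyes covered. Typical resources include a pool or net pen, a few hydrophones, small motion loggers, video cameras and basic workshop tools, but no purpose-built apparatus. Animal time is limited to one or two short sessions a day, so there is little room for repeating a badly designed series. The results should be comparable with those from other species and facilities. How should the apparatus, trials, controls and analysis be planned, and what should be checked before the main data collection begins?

I'd put an accelerometer inside a small sphere and pull it briskly by hand on thin, low-stretch line. Use the accelerometer for pull strength and the tag's echoes for timing. Line tightening and sphere rotation register on the sensor while barely changing the echo, which can double the apparent latency.

- Sample acceleration at 1 kHz or more if possible, and sound at about 500 kHz. Tap logger and tag together on camera before and after each session to correct clock drift.
- Train stationary captures first. Then pull roughly 30 to 50 cm during the buzz, at a marked range, outrunning the animal. Use overhead video for distance and a hydrophone for monitoring.
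- Randomly mix pulls and stationary trials about equally, keeping the trainer blind and rewards equal. Include sham pulls with the line detached to test for apparatus cues. Plan on about ten trials per session and 30 to 50 usable pulls.
- Stack successive clicks' echoes into an echogram and set time zero at the apex of the V where target range starts rising. This can understate latency, so if turns are rounded or responses come at or before zero, also time from the first slope change.
- Measure latency to the first sustained departure of inter-click interval from range-matched controls, and magnitude as its peak change. Report absolute and proportional changes alongside target speed, displacement, range and baseline interval so others can compare.

Test the rig without the animal first, checking for leaks, line noise, sensor clipping and any lag between logger and video onset. Then take two pilot sessions through the entire analysis, confirming that the faintest buzz clicks are detected, echoes barely change before a sharp V and controls rarely trigger your criterion, before freezing the protocol.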